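In a human Expi293F cell line with an attP landing pad in the SH3RF3 gene, the enhanced lambda integrase IntC3 and its cofactor scIHF2 yield targeted, antibiotic-selected clones that predominantly carry the whole donor plasmid inserted through attL when the donor offers both attL and attB. These att sites are DNA elements that the integrase joins, and attB is attP's natural partner. Screening only for attB junctions misses these clones, and assuming that the donor first excises its backbone gives the wrong map.

The cause is unknown. IntC3 may favor attL, or attB insertions may be lost through further recombination.

1. Draw the donor opened at attL. For a donor reading attL, backbone, attB, cargo, the insertion reads:

   pad promoter – attP – backbone – attB – cargo – attL – pad reporter.

   Also draw insertion through attB and insertion of a backbone-free circle.

2. Run junction PCR on the transfected pool after any selection. Pair a pad promoter primer with a backbone primer to detect attL insertion, and with a primer at the cargo's start to detect attB insertion. Check sizes and sequence the bands, since the second pair could also amplify across a retained backbone. Use parental cells as the negative control and an attB-only integrant as the attB positive control.

3. If only attL junctions appear, start from the map above, although an inserted backbone-only circle could give the same band. If only attB junctions appear, use the attB maps and test for backbone. If both appear, type every clone for both routes. If neither appears, check the primers, integrase activity and random insertion.

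4. Isolate and verify several clones, because only about a third of drug-resistant colonies with the expected fluorescence prove targeted. One workable recipe is to sequence both junctions, confirm internal order by PCR, and check copy number by Southern blot, using 20 μg of DNA and a fragment extending into the genomic flank.

The bias holds for one donor design of about 11 kb, with its two antibody genes head-to-tail or head-to-head. It isn't established for other donor designs, loci, cell lines or integrase variants, or without scIHF2 or selection, so run the pool PCR in those cases.

The usual attB screen is right when the donor carries only attB. Omitting attL is a workable way to get attB insertion at this pad, but the backbone still goes in.

If you need a backbone-free locus, test your clones for backbone. If it remains, first try Cre or Flp excision, which requires flanking recognition sites designed in beforehand, and keep only clones in which you confirm its removal.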